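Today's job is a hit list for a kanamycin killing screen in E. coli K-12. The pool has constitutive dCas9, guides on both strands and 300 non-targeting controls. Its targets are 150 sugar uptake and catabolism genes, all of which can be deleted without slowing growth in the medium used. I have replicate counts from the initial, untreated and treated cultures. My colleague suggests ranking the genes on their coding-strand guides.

Guides that pair with the coding strand repress strongly, while those that pair with the template strand repress only mildly. The mild ones become important when a gene is so dosage-sensitive, as ribosomal genes are, that its strong guides disappear before treatment. They are then the only alleles left to report on it.

Does that apply to my targets? Every one can be lost outright with no growth cost in this medium. Their strong guides should therefore still be in the pool, and a slight drop in expression should do very little. There is nothing missing to recover, so my colleague's suggestion is right.

I'll apply the routine count filter, set where replicates stop agreeing, and calculate log2(treated/untreated) from guide frequencies. For each gene with at least two adequate coding-strand guides, I'll average those guides, subtract the non-targeting mean and divide by the non-targeting standard deviation. Then I'll run Mann-Whitney tests against the controls, correct for multiple testing and send over the ranking.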